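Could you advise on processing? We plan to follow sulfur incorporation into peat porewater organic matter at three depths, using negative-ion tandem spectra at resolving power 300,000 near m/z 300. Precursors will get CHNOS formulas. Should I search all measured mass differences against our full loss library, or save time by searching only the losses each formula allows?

Your formulas will come from mass alone, and species too close to separate usually inherit the expected identity. Western blots have this trouble when an antibody against glutamate chains detects another protein running between the tubulins, and its signal gets counted as tubulin. For you, anything within about 1 mDa of a sulfur compound could be counted with it, exaggerating the sulfur pool.

So use the full library, making sure it covers P, Cl and F. Ions containing these can lie under a symmetrical, uniquely assigned peak, especially a CHOS one, and the restricted search discards the evidence. Start at ±0.2 mDa, include decoy losses, and sort matches into consistent and contradictory. Where contradictions recur above chance, flag the peak and repeat its assignment with those elements allowed.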